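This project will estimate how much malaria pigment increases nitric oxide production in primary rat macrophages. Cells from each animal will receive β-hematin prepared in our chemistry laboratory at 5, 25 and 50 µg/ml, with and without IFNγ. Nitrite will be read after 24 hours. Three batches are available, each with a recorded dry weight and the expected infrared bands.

The customary analysis would pool the batches by dose and attribute the response to malaria pigment. We will first qualify each batch, because matching spectra can conceal different crystal sizes. In mouse macrophage culture, aggregated nanocrystals amplify IFNγ-induced nitrite approximately three times, and parasite-sized synthetic crystals approximately two times. These values are limited to one line and may not transfer to rats.

Eligibility requires uniform 0.8–1.0 µm crystals on scanning electron microscopy. It also requires Cu Kα (031) and (131) reflections about 0.3° wide at half maximum, with instrumental broadening considered. Both criteria apply, since oversized crystals also diffract sharply. Failed batches will be replaced using gradual, stirred acidification and annealing at 70°C for 18 hours.

For each animal, batch and dose, nitrite with crystals plus IFNγ will be divided by nitrite with IFNγ alone. Any failed batch tested alongside will be reported separately.

Natural pigment will be assayed in the same cells at equivalent heme doses. We will assume no direction of bias, since it carries bound lipids and, on limited evidence, can be more stimulatory than acid-precipitated preparations.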